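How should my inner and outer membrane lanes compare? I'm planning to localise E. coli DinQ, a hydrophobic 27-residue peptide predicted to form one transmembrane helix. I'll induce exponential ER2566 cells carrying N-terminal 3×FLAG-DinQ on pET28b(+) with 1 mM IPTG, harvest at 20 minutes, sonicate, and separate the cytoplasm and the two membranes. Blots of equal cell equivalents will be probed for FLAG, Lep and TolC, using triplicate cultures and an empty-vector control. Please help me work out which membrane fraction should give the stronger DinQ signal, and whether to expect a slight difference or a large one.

Let's start with size. About 20 residues at 0.15 nm each give us a 3 nm helix, which matches the hydrophobic core of the inner membrane. Outer membrane proteins are generally beta barrels or lipoproteins with export signals, and DinQ has no evident route there. The acidic 3×FLAG tag nearly doubles its length, but should simply sit in the water beside the bilayer.

Next we can ask whether 20 minutes of T7 expression overloads anything. Making the polymerase takes several minutes, so we might accumulate very roughly 10,000 to 100,000 copies per cell. At about 1.5 nm² per helix, these occupy 0.015 to 0.15 µm² of an inner membrane of roughly 5 µm², so space won't run out. Insertion takes seconds, and DinQ toxicity will probably curb synthesis. Aggregates matter because they could sediment with the dense outer membrane, but to reverse our result they would need to hold over half the peptide and survive the clearing spin. That is unlikely with a brief induction of a small peptide that readily enters membranes.

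Then we have sonication, which makes some mixed vesicles. If roughly 5 to 20% of the inner membrane ends up in the outer fraction, we still get an inner-to-outer ratio of about 20:1 to 4:1. Erasing the difference would take nearly even mixing, which Lep and TolC would reveal. Loading equal cell equivalents lets us compare those shares directly.

We should therefore expect a much stronger DinQ signal in the inner membrane lane, from severalfold to tenfold or more as a rough estimate. The band, nominally about 6 kDa, should track Lep, with little in the cytoplasm and a faint or absent signal in the TolC-rich fraction. A trace there in proportion to Lep is just carry-over.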